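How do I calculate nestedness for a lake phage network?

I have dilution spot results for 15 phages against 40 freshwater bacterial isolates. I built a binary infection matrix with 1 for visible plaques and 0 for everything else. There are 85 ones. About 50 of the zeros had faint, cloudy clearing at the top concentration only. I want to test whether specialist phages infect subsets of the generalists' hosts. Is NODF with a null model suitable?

NODF is suitable, but it depends on which links are present, and those 50 cells are unresolved. Cloudy clearing without plaques can mean either non-productive damage or reproduction that never becomes visible in agar. With only 85 confirmed links, even a modest number of missed ones could make generalists look like specialists.

Measure amplification for each cloudy pair first. Infect exponential liquid cultures at around 0.1 phage per cell and shake for 24 hours at a temperature your lake isolates like. Titrate cell-free starting and final samples on that phage's propagation strain. Include phage-only, isolate-only and propagation-strain controls, and do at least two independent experiments in duplicate.

Enter a 1 when log10(final/starting titre) shows a repeatable rise beyond titration error and the phage-only change, noting that the link came from broth. Retest borderline pairs and leave the rest as no amplification detected. Then calculate NODF and generate the null matrices from the corrected data.

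If the cultures are gone, report those cells as undetermined and rerun the analysis with them absent, present and in mixed assignments. That checks how fragile your conclusion is, although it cannot identify the real links.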